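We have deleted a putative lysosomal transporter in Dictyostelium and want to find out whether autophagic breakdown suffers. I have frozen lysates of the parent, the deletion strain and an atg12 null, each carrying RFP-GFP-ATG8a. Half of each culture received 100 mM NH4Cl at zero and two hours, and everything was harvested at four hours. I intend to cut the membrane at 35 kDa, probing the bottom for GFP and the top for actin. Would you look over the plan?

Please leave the membrane whole, because the signal you need probably lies above your cut. In these treated amoebae, the reporter can be trimmed to an RFP-GFP unit of roughly 54 kDa without releasing detectable GFP. Your bottom strip could be blank for all three strains even if the transporter matters.

1. Predict the fragment masses from your map, with linkers, and probe 20–100 kDa for GFP.
2. Probe duplicates for RFP and, if available, ATG8a. The 70 kDa reporter should bind all three antibodies, and the trimmed unit should bind only those against the fluorophores.
3. Check that the unit is reduced in the atg12 null, where some may remain. This matters because the pattern is not established for every construct.
4. Subtract background from the GFP signals and compare treated strains using fraction cleaved = RFP-GFP / (RFP-GFP + full-length). Add any autophagy-dependent 27 kDa signal to numerator and denominator.
5. If the deletion lowers this fraction, confirm by live imaging that red-only puncta also become scarcer relative to yellow ones.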